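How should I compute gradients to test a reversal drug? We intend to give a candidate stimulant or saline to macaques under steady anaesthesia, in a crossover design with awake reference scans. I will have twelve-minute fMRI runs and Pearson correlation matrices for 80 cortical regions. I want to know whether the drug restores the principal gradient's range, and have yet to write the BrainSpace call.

Best answer. Your outcome sits several transformations away from the measurements. Each transformation decides which differences survive, and steps that tidy away small values as noise can also remove a treatment effect carried by those values.

In the call that most people copy, sparsity 0.9 deletes all but about eight entries in each of your rows. Normalized angle then assigns an affinity of 0.5 even to regions whose remaining profiles have nothing in common. This combination can fail to register changes in arousal, probably because too little contrast remains, although the cause is unproven. A working stimulant might therefore be shelved as inactive.

Kernel and density are the arguments to vary. For anaesthetic contraction in macaques, cosine or 50–90% density can find what the defaults overlook, and moving alpha between 0.1 and 0.9 does little. That rests on few animals, and whether it extends to your drug needs checking.

Write four calls before unblinding, all with alpha 0.5. Make cosine at sparsity 0.9 the primary one, and use normalized angle at sparsity 0.9, 0.5 and 0.1 for the others. Sparse cosine graphs can break apart and inflate the range, so test connectedness and lower sparsity for the whole dataset if needed. For each call, publish standardized effects for awake versus anaesthetised and drug versus saline. A real restoration should point towards the awake value across settings.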